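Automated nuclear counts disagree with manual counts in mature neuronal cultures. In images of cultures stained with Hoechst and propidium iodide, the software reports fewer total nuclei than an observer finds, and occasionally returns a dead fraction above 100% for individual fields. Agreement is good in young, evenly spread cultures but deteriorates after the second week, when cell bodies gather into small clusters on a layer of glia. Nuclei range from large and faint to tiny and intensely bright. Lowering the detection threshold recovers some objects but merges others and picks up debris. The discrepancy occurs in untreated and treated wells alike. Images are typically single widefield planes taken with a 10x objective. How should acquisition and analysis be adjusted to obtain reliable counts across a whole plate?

Segment nuclei once, then classify each as propidium iodide (PI) positive or negative. A dead fraction above 100% means the channels are being counted independently, with merged or faint nuclei missed in Hoechst while PI objects, including fragments, are still counted. No single threshold will handle these cultures, so I'd make the following changes.

1. Acquire short z-stacks at 20x, because clustered neurons sit above the glia and overlap. Start with 2 µm steps over 15 to 25 µm, autofocusing on each field. Take 9 to 16 fields at fixed positions per well, avoiding the walls.
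2. Set exposure so that the brightest condensed nuclei are just below saturation, and keep it constant across the plate. Apply flat-field correction and background subtraction, then make an extended-focus projection.
3. Replace thresholding with StarDist or Cellpose, which separate touching nuclei of varying brightness much better. Segment a normalised sum of both channels, since PI can quench Hoechst in dead cells. If you are limited to conventional software, use adaptive thresholding and watershed, with separate passes for large faint and small bright nuclei, then remove duplicates.
4. Measure PI within each mask, setting the cutoff from untreated and deliberately killed wells. Keep the minimum size low enough to retain pyknotic nuclei, and group adjacent fragments as one cell.
5. Sum dead and total counts across each well before dividing. Report live nuclei per area too, because dead cells can detach.
6. Validate against about 20 manually counted fields spanning ages, treatments and clustering. Aim for agreement within roughly 10%, with no treatment bias, then lock the settings.

Try the new segmentation on existing images first, as it may be enough. If an observer cannot resolve the clusters either, use confocal stacks with 3D segmentation, or reduce clumping with fresh coating and more even plating. Excluding clusters would bias the result.

The large, faint nuclei are probably mostly glial, so add a neuronal marker such as NeuN if you need neuronal survival specifically.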